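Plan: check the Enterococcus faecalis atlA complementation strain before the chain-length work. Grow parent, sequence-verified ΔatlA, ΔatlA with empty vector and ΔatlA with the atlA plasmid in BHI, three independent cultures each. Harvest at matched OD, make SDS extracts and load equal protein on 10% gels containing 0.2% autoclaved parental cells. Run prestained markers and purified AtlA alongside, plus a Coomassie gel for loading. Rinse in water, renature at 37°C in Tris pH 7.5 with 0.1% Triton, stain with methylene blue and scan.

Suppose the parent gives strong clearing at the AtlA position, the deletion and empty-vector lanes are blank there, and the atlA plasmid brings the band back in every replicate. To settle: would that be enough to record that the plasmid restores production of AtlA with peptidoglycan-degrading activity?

A zymogram needs an enzyme that refolds after SDS, works without a separate partner and attacks the embedded substrate. AtlA suits it well, since it is a single-chain autolysin and you are offering walls from its own species. Autoclaving inactivates the enzymes in those substrate cells, and strong clearing in the parent lane would show that extraction and renaturation are adequate.

Band identity deserves a look, because E. faecalis makes other hydrolases and AtlA can be trimmed by proteases. However, a band that runs with purified AtlA, disappears in a verified deletion, stays absent with empty vector and returns with the gene is very hard to attribute to anything else. Smaller processed bands would not undermine that. Matched harvests and the Coomassie gel also make underloading an unlikely explanation for the blank lanes.

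The most serious alternative is that proteins which bind peptidoglycan can exclude methylene blue and leave a pale band without cutting anything, and AtlA does carry wall-binding LysM repeats. That would matter if you were assigning activity to an uncharacterised protein or judging a heavily loaded catalytic mutant. Here you are restoring an established glucosaminidase and recovering the parental signal from crude extracts, where it should be a small share of the protein. Dye exclusion would require the plasmid to make an unexpectedly inactive product in enough quantity to mimic strong digestion, which is remote. Plasmid expression or surface localisation might differ from the parent's, but your statement claims neither native levels nor normal cell separation, and the chain-length work will address the latter.

I'd go ahead as planned. If the pattern holds in every replicate, you can record that the plasmid restores production of AtlA with peptidoglycan-degrading activity, as detected by zymography. I'm confident that the risk of this result misleading you on that point is low.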